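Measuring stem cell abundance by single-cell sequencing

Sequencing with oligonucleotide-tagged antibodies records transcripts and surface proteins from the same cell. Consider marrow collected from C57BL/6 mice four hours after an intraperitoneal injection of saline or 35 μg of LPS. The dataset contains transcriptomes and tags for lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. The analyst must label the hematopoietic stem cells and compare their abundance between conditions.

Assign the label from antibody tags, using Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ throughout. Scale frequencies to counted input cells per bone, and treat CD201 expression as a separate response.

Neither CD201 protein nor its transcript, Procr, should determine membership or replace Sca-1. Both decline strongly by four hours, so labels based on them miss responding stem cells and mimic depletion. The conventional population appears to keep its size at this point. Because that rests on little evidence, inspect the Sca-1 and c-Kit tags for drift, and pilot other doses, strains or times.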